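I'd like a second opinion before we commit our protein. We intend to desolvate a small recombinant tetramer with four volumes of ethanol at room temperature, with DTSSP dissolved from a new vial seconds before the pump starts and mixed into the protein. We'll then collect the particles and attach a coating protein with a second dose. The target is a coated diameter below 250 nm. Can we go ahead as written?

Most people would ask whether the DTSSP has hydrolysed, but a new vial dissolved at the last moment takes care of that. Look instead at which events overlap: you are forming bonds during the very period in which size is decided. A reagent that locks contacts cannot tell those inside a cluster from chance encounters between clusters, so it may join them as readily as it stabilises them.

Your first dose arrives in time to catch tetramers being pushed together by ethanol. Such bridging is only the probable explanation, but with this kind of protein more early DTSSP means bigger cores. You could overshoot 250 nm and blame the coating for size that was gained before it was added.

Drop the first dose, since the smallest cores form without any crosslinker. Desolvate about 1 mL of protein at 3 mg/mL, adding ethanol at 1 mL/min and stirring at 600 rpm. Spin at 15,000 × g for 15 minutes, then sonicate the pellet into 1 mL of amine-free buffer containing about 3 mg/mL of coating protein. One hour with 5 mM DTSSP at 4 °C now fixes core and shell together. Quench with 30 mM Tris for 15 minutes and wash. Roughly 200 to 230 nm is a reasonable expectation, though your protein may differ. Measure recovery too, and if the unfixed cores redissolve, restore only the lowest early dose that preserves them.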